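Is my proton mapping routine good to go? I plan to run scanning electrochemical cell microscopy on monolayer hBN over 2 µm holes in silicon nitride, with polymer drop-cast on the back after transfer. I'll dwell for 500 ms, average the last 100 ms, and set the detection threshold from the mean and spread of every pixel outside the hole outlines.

Best answer: Your mask sorts pixels by what lies directly below them, whereas current depends on what they connect to. Any hidden corridor to the collecting side puts real signal into a supposed zero.

Casting polymer wrinkles the crystal, and a wrinkle that meets a hole can be that corridor, probably because water fills it. Reports are few, but even a handful of active pixels could raise your threshold enough to hide weak transport.

Keep the timing and change the mask, since hBN on intact nitride can carry real current along connected wrinkles. Collect atomic force height and adhesion images after casting, taking in holes beyond your scan too. Trace the ridges, and calculate the threshold only from flat supported areas clear of ridges and rims, which should read around 10 fA. Histogram the log current of supported wrinkles separately, and check whether a bright line leads to a hole before rejecting it as a leak.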